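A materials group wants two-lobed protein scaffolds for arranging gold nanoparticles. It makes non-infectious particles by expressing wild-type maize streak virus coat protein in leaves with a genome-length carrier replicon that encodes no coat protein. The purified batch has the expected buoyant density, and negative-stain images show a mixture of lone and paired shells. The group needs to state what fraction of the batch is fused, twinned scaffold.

Dividing pairs by all particles is the usual estimate, but it runs high because pairs arise in two ways.

Two incomplete shells, each missing a pentamer, can fuse into a 110-subunit geminate. Their shared face appears as a straight line spanning the particle's width. Alternatively, genome-length DNA can yield two distinct isometric shells, probably tethered by that DNA. Such a double shows two rounded outlines, and even wild-type protein makes them.

Call these counts G and D, and the singles I. The pair fraction is (G + D)/(G + D + I), whereas the scaffold fraction is G/(G + D + I). The overestimate is therefore D/(G + D + I). Density cannot supply that correction, since both forms have similar protein-to-DNA ratios.

G must therefore come from the images. Score coded fields, admit only straight, full-width junctions, and list uncertain particles separately. Report G/(G + D) too, and standardise handling, because doubles seem to split easily. This scoring is unvalidated, so check two-dimensional class averages against a known geminate structure.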